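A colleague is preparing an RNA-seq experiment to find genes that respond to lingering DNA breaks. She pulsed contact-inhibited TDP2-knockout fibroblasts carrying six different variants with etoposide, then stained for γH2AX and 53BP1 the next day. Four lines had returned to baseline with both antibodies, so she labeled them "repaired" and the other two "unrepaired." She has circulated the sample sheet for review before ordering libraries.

Foci form when a cell modifies the chromatin around a break and recruits proteins to it. Their number therefore depends on signaling as well as on damage. Because γH2AX and 53BP1 belong to one pathway, they can vanish together from a variant that still carries breaks. Any such line in her "repaired" group would blur the very contrast she wants to sequence.

The libraries should wait until the labels rest on neutral comets. She needs all six variants, above all the four that cleared, plus wild type and empty vector. After piloting a dose that gives unsaturated tails, she should collect untreated, washout and 24-hour samples in at least three experiments, staining foci in parallel and tallying apoptotic comets separately. The groups should follow the mean tail moment at 24 hours after subtraction of the matched vehicle value.

Where tails outlast foci, fragment counts on prematurely condensed chromosomes can settle the label. Misranking has little direct documentation and may not affect these variants, but her staining cannot exclude it.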